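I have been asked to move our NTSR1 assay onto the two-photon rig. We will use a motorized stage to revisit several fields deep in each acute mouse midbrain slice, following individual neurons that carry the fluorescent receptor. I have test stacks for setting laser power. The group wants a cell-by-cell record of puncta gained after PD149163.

What does a gain per cell require? Each neuron has to begin with its receptors mostly on the membrane. Routine recovery does not assure that, since the cut probably liberates endogenous peptide and starts endocytosis early. Better depth penetration cannot undo this, and following the same cell would just track it from an already depleted state.

So I will put 1 μM SR48692 in the recovery and holding baths. A slice leaves this reversible antagonist only to go under the objective, into warm, carbogenated, drug-free ACSF. I will record every field once, switch to 10 μM PD149163, and revisit each quarter hour for an hour. Leftover blocker should not stop a response at that concentration, though I cannot trust it to leave onset rates or low doses unaffected.

I need untreated slices and slices that stay in antagonist, and neither should gain puncta. Support for the pretreatment is slim, so I will test agonist without it on this rig as well. Between runs, antagonist-exposed parts get 70% ethanol and then water, and agonist-exposed parts get replaced.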